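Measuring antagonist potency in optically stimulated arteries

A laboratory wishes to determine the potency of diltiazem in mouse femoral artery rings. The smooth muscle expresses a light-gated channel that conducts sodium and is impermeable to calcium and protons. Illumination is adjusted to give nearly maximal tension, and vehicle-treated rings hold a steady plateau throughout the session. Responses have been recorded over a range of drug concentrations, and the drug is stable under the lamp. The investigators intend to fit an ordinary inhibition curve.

Strong illumination distorts this kind of assay when the opsin provides its own route for calcium. With ChR2(H134R), bright light can sustain nearly full contraction despite L-type block, apparently for that reason, and proton conduction also raises intracellular pH. Work with that channel requires an intensity at which a saturating blocker still eliminates contraction.

The channel in these femoral rings carries neither calcium nor protons. It depolarizes the cells with sodium, leaving calcium entry to native pathways, much as high KCl does. There is consequently no need to restrict the light on those grounds, and the planned analysis is appropriate.

Subtract resting tension, express each plateau as a percentage of the same ring's response before diltiazem, and compare it with the time-matched vehicle value. Fit R = Rmin + (100 − Rmin)/[1 + (c/IC50)^h], where c is concentration, Rmin is the residual response, and h is the Hill slope. Summarize log IC50 across animals. Report the illumination conditions too, since diltiazem's potency depends on membrane potential.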